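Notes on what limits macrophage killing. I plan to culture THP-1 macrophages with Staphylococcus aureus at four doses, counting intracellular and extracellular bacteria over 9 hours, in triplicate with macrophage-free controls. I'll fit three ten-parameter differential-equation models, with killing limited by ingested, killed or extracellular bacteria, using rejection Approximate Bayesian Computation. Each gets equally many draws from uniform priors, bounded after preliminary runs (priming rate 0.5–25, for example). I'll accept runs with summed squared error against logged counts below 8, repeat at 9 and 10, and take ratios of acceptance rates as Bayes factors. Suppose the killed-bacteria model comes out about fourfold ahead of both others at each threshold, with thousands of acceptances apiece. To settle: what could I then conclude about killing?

Your acceptance rate measures the fraction of each model's prior volume that fits tolerably well. With thousands of acceptances, simulation error in the ratios is only a few percent, so the fourfold lead is numerically secure. Its meaning depends on the volumes you chose.

If good fits need a priming rate below 5, for instance, extending its upper bound from 25 to 100 cuts acceptance about fourfold without changing the data or best fit. This cancels between models only when the parameter is similarly constrained in each. Parameters acting on ingested, killed and extracellular bacteria refer to pools of very different sizes, so equal parameter counts, or even identical bounds, do not ensure fairness. Twofold differences in just two effective ranges could supply your whole lead. That is well within the latitude of bounds chosen after preliminary runs, especially if those runs used the same data. Repeating at thresholds of 8, 9 and 10 cannot expose this, because all three share the priors.

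There is also the question of how distinguishable the mechanisms are. Killed bacteria are inferred from viable counts, and if most ingested bacteria die quickly, cumulative ingestion and cumulative killing rise almost together. Those two models could then give nearly identical curves, leaving prior volume to decide their ranking.

You could conclude that the killed-bacteria model is modestly favoured under these particular priors, while all three can fit within your tolerance. You could not yet conclude that killing exhausts the macrophages. I would repeat the comparison with independently justified wider and narrower bounds and log-uniform priors, inspect best fits and accumulation at the boundaries, and check whether data simulated from each model are assigned correctly. If the lead survives, test it by preloading macrophages with live bacteria, dead bacteria or beads and measuring their killing of a distinguishable second inoculum.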